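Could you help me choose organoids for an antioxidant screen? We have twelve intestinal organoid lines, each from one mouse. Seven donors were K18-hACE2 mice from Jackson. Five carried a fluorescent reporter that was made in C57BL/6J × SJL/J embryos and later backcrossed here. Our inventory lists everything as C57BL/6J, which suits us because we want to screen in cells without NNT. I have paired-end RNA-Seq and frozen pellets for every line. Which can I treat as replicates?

The usual first move is to accept the inventory and glance at Nnt in the gene count table. Neither tells you which organoids are deficient. Both mouse lines have SJL/J ancestry, so all seven Jackson donors could have carried intact Nnt, and backcrossing may have left carriers among the reporters. Gene counts fail because the deleted allele still makes RNA and the reference genome is C57BL/6J. Genotype all twelve before choosing any.

1. From a full-length Nnt transcript, take exon 2, which both alleles retain, and exon 9, which the deletion removes. Annotations differ, so verify that your second target is inside the deleted region.

2. Scan each line's raw reads for exact 31-base matches to each target, using BBDuk or a similar tool. A pair scores once whether one mate matches or both do.

3. Mark lines with clear support for both exons as carriers. Plenty of exon 2 with no exon 9 suggests homozygous deletion. Little of either leaves the line unresolved.

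4. Before believing an absence, calculate the count expected from a heterozygote: exon 2 count × carrier ratio of exon 9 to exon 2 ÷ 2. Take the ratio from similarly prepared organoid libraries. The answer should be comfortably above five.

5. Use the pellets for PCR that distinguishes both alleles to resolve doubtful calls and zygosity. Do this also if you have no carriers to supply a ratio.

6. Give Nnt its own inventory field, apart from source and pedigree. A carrier is not pure C57BL/6J, although the allele does not identify the other strain. A deficient line may still have mixed ancestry.

7. Choose only homozygous deletion lines for your screen, since carriers should make full-length NNT. If you keep carriers for comparison, tabulate genotype against source and treatment. Adjust for it where it varies independently, and report confounding where it does not. Other inherited differences could also explain a different drug response.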